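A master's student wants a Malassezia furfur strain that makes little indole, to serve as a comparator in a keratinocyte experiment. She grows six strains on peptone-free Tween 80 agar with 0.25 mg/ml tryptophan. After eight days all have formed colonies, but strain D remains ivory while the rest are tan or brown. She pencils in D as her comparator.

Question 1. With peptone already absent, does ivory colour establish low capacity?

No. Removing competing nitrogen is insufficient, because a separate carbon source and sulfate or sulfide also promote pigmentation. Some capable strains stay pale on Tween 80 agar at such doses. Its lack of added sulfur is a plausible but unproven reason.

Question 2. How should she repeat the screen?

She can mix, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. All six strains should grow at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. On days 4 and 8, she should judge unsaturated colony and agar colour against the zero dose.

Question 3. What if D is still pale?

She should give it about ten days on peptone-free mDixon. Browning there reveals dependence on the medium. D qualifies only if it grows comparably, stays pale on both bases and is low in the relevant indoles by LC-MS, since pale cells can still make them.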